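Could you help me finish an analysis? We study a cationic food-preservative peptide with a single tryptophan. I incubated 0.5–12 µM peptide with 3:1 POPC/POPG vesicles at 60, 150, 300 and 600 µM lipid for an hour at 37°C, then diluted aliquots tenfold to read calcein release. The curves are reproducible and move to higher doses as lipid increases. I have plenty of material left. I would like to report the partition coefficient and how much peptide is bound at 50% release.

Most people would first plot the half-release dose P against lipid L and fit P = x(L + W/K), taking x as bound peptide per lipid and K as the partition coefficient, with water at W = 55.3 M. That equi-activity line predicts doses well, but its K can be several times the fluorescence value, perhaps approaching eightfold, even when the fit is excellent. The evidence is limited and the cause unproven, so you need your own binding measurement.

Start by making vesicles without calcein. Cover 0.5–12 µM peptide at all four lipid levels, including each half-release dose. Use the incubation concentrations, since the tenfold dilution changes binding. Keep your buffer and your hour at 37°C, as equilibration may need that long.

Next, take full emission spectra of stirred samples, exciting at 280 nm, and subtract a vesicle blank for each lipid level. Also measure a known peptide concentration in buffer alone. Describe that reference with a log-normal band, which should peak around 355 nm.

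Then fit every sample as a free band plus a bound band, both log-normal. The free band keeps the reference position and width, so only its height changes. Let the bound band's height, position and width float. You do not need a fully bound sample.

Now calculate free peptide as F = reference concentration × (sample free-band height/reference height). From it, obtain x = (P − F)/L and K = xW/F, using consistent units.

Check that x falls between zero and P/L and that the bound band has moved blue, to about 330–335 nm for a buried residue. Run dynamic light scattering on these same mixtures to detect aggregation.

Finally, report x and K for each half-release condition, interpolating where necessary. Please do not average them into one constant, because K can climb and then drop as either concentration increases.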